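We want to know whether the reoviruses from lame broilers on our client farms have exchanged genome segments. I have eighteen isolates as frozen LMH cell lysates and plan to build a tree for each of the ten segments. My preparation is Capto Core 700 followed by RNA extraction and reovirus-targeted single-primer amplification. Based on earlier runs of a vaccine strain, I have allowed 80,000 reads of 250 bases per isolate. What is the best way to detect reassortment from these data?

Look for well-supported conflicts among the segment trees, but change your preparation first, or you will probably have gaps in those trees. Expect field isolates prepared your way to be about 1–5% viral. Bulky chicken nucleic acids probably pass the resin, and they get amplified too. A culture-adapted vaccine strain can do far better and is a poor guide.

Between extraction and cDNA synthesis, anneal DNA probes to chicken 18S, 28S and mitochondrial RNAs. Digest with RNase H, destroy the probes with DNase I, and purify on beads. This usually makes more than half the reads viral.

For 200× depth, each isolate needs 200 × 23,500 / (read length × pass fraction × viral fraction) reads. If two-thirds pass, your allowance gives only about 11× at 2% viral. Deplete and allow 280,000 reads, which assumes a cautious 10%. These expectations rest on few isolates, so map a small pilot.

Then subtract host reads, assemble de novo, and require ten segments at about 30× or better. Resolve any divergent duplicate segments, because a mixture can imitate reassortment.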